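Preparing a sample can strip away its weakly held components, which then seem naturally absent.

For example, when cells are broken open and spun through sucrose, a small RNA can slip off the ribosomes that normally carry it. The ribosomes separate cleanly, so the RNA is mistakenly declared unbound. Adequate fixation before lysis reveals the association.

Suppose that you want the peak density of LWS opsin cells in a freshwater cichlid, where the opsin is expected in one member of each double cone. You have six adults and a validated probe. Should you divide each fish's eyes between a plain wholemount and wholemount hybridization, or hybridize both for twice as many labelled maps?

Here too, something delicate must withstand processing to be counted, and whatever lets go is scored as missing.

| Role | Gradient | Retina |
|---|---|---|
| Treatment | Lysis and spinning | Hybridization |
| Vulnerable part | Small RNA | Cones |
| False comfort | Clean separation | Clean label |
| Error | Too little binding | Low or displaced peak |

Hybridized damselfish retinas can give low counts, probably through cone loss. In cichlids this remains a suspicion.

Divide the eyes, since heavier fixation is no proven cure here. Confirm the opsin's cone type by hybridization, then take density from double-cone pairs in the fixed, unhybridized retina. Finally, divide labelled density by pair density in each region. Ratios below one suggest loss or failed labelling.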